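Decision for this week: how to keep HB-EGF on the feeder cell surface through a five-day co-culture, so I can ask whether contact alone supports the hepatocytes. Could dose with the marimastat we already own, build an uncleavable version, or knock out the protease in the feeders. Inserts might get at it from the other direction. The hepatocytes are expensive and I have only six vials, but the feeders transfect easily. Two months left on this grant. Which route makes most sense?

Build the uncleavable version and use inserts alongside it. That puts the troubleshooting on the feeders, which are cheap. Marimastat may not hold shedding down for five days and would also interfere with the hepatocytes' own EGFR ligand shedding, while an ADAM17 knockout could consume your two months, affect many substrates and leave other proteases cutting HB-EGF.

1. This week, order a published uncleavable juxtamembrane mutant, plus wild-type and secreted HB-EGF in the same vector. Check endogenous HB-EGF in the feeders, and if it is substantial, knock it down with siRNA against an untranslated region.

2. In weeks two and three, validate without hepatocytes. Transfect, growth-arrest as usual, and measure surface and released HB-EGF on days one, three and five. Challenge with 100 nM PMA for an hour, using 10 µM marimastat as your benchmark for blocked acute shedding. Confirm that the mutant still triggers EGFR phosphorylation in a cheap line such as A431.

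3. In week four, pilot one vial. Compare empty-vector, wild-type, uncleavable and secreting feeders, each in direct contact and across 0.4 µm inserts. Include hepatocytes alone, with and without about 20 ng/mL soluble HB-EGF. Leave EGF out of the medium, since it could mask the whole effect. Read albumin, urea and day-five CYP activity, none of which requires separating the cells.

4. In weeks five to seven, use three vials for independent repeats, keeping two in reserve. Add an HB-EGF neutralizing antibody arm to confirm specificity.

If uncleavable feeders beat empty vector in contact but not across inserts, anchored HB-EGF supports the hepatocytes without needing release. A benefit across inserts suggests residual shedding or another induced soluble factor, so save the medium to check.

If expression fades before day five, make a drug-selected pool and skip cloning. If the construct isn't working by week four, fall back on inserts plus 5 to 10 µM marimastat, refreshed daily, with a drug-treated hepatocyte-only control. That still tests contact dependence, though it ties it less firmly to HB-EGF. Related inhibitors can leave slow, unstimulated ADAM17-dependent shedding largely intact despite daily replacement. That may not apply here, but the PMA test won't tell you, so include five days of marimastat in step 2 and rely on it only if HB-EGF in the medium stays low.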